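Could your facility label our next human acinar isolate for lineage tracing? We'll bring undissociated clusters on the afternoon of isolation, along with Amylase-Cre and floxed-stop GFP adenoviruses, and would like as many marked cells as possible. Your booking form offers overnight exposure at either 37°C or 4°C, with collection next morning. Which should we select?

Either way, your sample spends hours with us before its identity is recorded, and an unstable form gets scarcer throughout such a delay. Air samplers face this with traces of heroin, which probably degrade on untreated filters while the pump runs. Protection has to be in place during collection.

For you, the loss is amylase promoter activity. Warm acinar cells turn duct-like during delivery, so fewer make Cre and part of the lineage goes unseen.

Select 4°C. These cells stay acinar in the cold but remain open to adenovirus, raising labelling to nearly 30%. We'll apply each vector at a multiplicity of 100 overnight without serum, then wash. Plate them at 37°C with 5% serum, and wait five days before scoring GFP.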